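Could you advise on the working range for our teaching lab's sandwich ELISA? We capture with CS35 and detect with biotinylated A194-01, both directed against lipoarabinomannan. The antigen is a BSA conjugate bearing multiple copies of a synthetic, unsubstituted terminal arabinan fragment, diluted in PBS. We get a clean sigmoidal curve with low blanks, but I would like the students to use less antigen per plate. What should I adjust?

Go ahead with ordinary optimization. With culture-derived LAM, succinate and other esters probably mask terminal epitopes, making mild base treatment worthwhile for this antibody pair. Your synthetic arabinan is unsubstituted, so base has nothing to uncover.

Run a checkerboard of capture and detector concentrations against a low antigen standard and a blank, and choose the combination with the best signal-to-background ratio. Then repeat the twofold antigen titration, fit a four-parameter logistic curve, and give the students the lowest range that remains reproducible above the blank mean plus three standard deviations.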